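Read hastily, a mouse designed for removing microglia tells you only about the brain. But the two genes that single out those cells are also expressed by some lung macrophages, which vanish at even lower doses. A marker's reputation for specificity extends only as far as anyone has searched for exceptions.

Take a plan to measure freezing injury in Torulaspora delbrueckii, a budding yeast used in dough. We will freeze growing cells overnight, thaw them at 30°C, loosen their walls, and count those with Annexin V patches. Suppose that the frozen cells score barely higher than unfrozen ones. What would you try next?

Before freezing them harder, ask where our unexamined lung might be, because we have again let a marker define the target. In Saccharomyces, ordinary bud scars display phosphatidylserine and bind Annexin V. If this relative does the same, both scores include healthy mothers, and fresh wounds on those mothers add nothing. We might wrongly call freezing harmless.

Our search takes place within each cell. Add Calcofluor white and image both colours from top to bottom. If the suspicion is right, patches in unfrozen cells should mostly overlie chitin rings. Leave those out, and recount cells with patches elsewhere, keeping the ones on chitin spots as likely wounds. If you also try DAPI entry, run both samples with and without 20 mM EGTA, because in Saccharomyces most wounds apparently seal too fast for detection until calcium is chelated.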